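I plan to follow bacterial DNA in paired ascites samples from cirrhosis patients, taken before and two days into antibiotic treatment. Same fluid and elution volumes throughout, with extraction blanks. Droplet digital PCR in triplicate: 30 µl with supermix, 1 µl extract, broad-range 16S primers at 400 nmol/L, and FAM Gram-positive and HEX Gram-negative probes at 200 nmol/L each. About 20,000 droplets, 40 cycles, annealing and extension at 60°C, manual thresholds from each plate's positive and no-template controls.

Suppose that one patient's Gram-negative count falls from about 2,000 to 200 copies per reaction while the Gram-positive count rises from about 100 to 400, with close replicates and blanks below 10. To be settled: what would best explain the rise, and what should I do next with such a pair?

Droplet counting was built around purified DNA that partitions independently and amplifies cleanly, so I need to ask whether my ascites extracts behave that way. With shared primers, abundant Gram-negative template could have masked the Gram-positive signal before treatment. But 2,000 copies across 20,000 droplets occupy only about 10% of them. Even complete masking in shared droplets would hide about a tenth of the Gram-positive copies, whereas I need three quarters hidden.

Independence also matters because each chromosome carries several 16S genes, and fragmentation after killing could separate copies that previously counted as one. However, ordinary extraction already shears DNA to tens of kilobases, separating most operons, so I would expect much less than a fourfold effect.

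I am also assuming equal recovery. Antibiotics can weaken Gram-positive walls and make their DNA easier to extract. That would require baseline recovery of a quarter or less of the later yield, which is possible with gentle lysis but unlikely with thorough bead beating.

Provided lysis is thorough, my best reading is a real rise in Gram-positive DNA, most plausibly from an organism the treatment covers poorly, such as an enterococcus under a cephalosporin. DNA alone does not prove viable growth. I would check the droplet plots, re-extract both samples with mechanical lysis, and sequence the 16S products to identify the organism. Meanwhile, I would promptly tell the clinical team, so they can review cultures, neutrophil response and antibiotic coverage, and consider secondary peritonitis if the infection is mixed or persisting.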